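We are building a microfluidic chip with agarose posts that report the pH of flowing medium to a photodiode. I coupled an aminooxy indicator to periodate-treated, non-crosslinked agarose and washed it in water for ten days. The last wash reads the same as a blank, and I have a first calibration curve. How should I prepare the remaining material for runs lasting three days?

Despite that blank wash, much of your indicator may be unattached, and its escape under flow could mimic a pH change. Dissolve the agarose completely in DMSO, add acetone until precipitation stops, and soak the solid in fresh acetone overnight. Rinse, dry and recast it.

Before molding posts, bleach several spots on a confocal microscope and watch for returning fluorescence for about 500 seconds, following one for 1–2 hours. Attached dye leaves a lasting dark spot. Keep some water-washed gel as a positive control, and repeat the solvent treatment if the purified gel shows recovery.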